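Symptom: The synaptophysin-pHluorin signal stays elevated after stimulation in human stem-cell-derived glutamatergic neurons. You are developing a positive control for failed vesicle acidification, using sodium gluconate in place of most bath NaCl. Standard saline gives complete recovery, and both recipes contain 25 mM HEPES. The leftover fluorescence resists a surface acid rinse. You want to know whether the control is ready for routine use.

Likely cause: When chloride is scarce, buffer captured during endocytosis can determine the final vesicle pH. Standard saline hides this sensitivity, so using identical HEPES concentrations does not control for it.

Remedy: Test chloride, gluconate and methanesulfonate at both 5 and 25 mM HEPES. Time acidification from the fluorescence decay under pH 5.25 MES applied straight after stimulation. If lower HEPES or methanesulfonate restores full but sluggish recovery, describe chloride removal as slowing acidification, and label the plateau buffer-dependent. Evidence is limited to hippocampal cultures, so verify this in your cells.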